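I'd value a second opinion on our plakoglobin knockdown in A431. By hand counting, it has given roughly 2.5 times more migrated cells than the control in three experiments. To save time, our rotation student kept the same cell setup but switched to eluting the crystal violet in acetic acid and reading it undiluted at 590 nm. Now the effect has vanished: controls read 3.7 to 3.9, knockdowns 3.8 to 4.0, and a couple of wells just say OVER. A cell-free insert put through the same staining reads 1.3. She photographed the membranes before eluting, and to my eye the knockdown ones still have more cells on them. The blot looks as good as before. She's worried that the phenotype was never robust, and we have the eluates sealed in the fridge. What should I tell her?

Tell her the phenotype is very probably fine and the reader is saturated. Near an absorbance of 4, it can't distinguish your samples.

1. Dilute the saved eluates, including the blank, 1:10 and 1:20 in the same acetic acid. Aim for readings of 0.1 to 1.0, diluting further if needed, and check that doubling the dilution halves the signal.
2. Subtract the equally diluted blank before comparing groups.
3. Count cells in her photographs as an independent check.

The 1.3 blank is also high, so next time she should rinse until the water runs clear and swab the upper membrane and insert walls thoroughly. If the counts show the effect but the diluted eluates don't, stray dye or unswabbed cells are probably masking it, and I'd trust the counts.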